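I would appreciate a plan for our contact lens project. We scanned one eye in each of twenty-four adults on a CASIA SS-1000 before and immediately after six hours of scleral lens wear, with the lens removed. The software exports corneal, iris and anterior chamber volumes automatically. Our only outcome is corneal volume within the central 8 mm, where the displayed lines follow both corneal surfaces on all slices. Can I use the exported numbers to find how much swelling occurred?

Subtract each person's baseline corneal volume from the volume after wear, using the exported values directly.

Automatic volumes from this instrument do need repair when the iris is the tissue of interest. Its pigment obscures the root, and its inner edge merges with the crystalline lens, so the software can miss up to about a tenth of it on average. Your outcome is confined to the central cornea, which is transparent and lies in front of that pigment. Neither of its surfaces depends on an iris boundary, and you have seen that the lines follow them. There is no reason to retrace the iris or apply an offset.

Proceed with an ordinary paired analysis. Plot the twenty-four differences, then report their mean and a 95% confidence interval, calculated as the mean ± 2.07 × SD/√24, where SD is the standard deviation of the differences. To express swelling as a percentage, divide each difference by that eye's baseline and multiply by 100. State the 8 mm zone and the time between lens removal and scanning.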